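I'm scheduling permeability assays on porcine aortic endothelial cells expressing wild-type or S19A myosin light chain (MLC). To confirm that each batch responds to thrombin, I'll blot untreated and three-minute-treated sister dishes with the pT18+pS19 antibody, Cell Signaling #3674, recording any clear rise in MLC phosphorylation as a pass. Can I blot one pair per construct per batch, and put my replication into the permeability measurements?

You're taking a marker validated on natural material into an engineered sample, where it may pick up additional targets. That misleads whenever the conclusion depends on which target made the signal. On blots, this antibody detects S19A phosphorylated at T18 alone, although it doesn't detect T18A or the double mutant. Some of your signal may therefore come from protein with just one phosphate.

But you are recording only whether thrombin raised phosphorylation. An increase at T18 alone demonstrates a response just as an increase at both sites does, so a pass is valid either way. Keep your schedule: blot one pair for each construct in each batch, accept those showing a clear rise, and spend the remaining cultures on permeability replicates.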